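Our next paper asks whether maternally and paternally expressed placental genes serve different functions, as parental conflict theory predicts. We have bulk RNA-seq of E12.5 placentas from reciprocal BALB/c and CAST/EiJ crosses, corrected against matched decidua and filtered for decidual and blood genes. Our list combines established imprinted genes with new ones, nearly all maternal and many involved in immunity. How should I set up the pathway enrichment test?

Fix the input list first, because the new maternal genes could create an immune enrichment unrelated to imprinting. Maternal cells at the invasion front stay attached to dissected placenta but form only a sliver of bulk decidua. Their specialized transcripts can survive your correction and both filters, appearing strongly maternal in both crosses.

1. Hold out the new maternal genes. Keep validated genes and well-supported paternal calls, which maternal RNA cannot generate.
2. Look up the held genes in spatial single-cell data, or stain for their RNA. Expression in maternal cells beside invading trophoblast makes the bulk ratio uninformative, even when trophoblast shares that expression.
3. Restore a gene only after showing parental bias in cultured trophoblast, in verified fetal cells, or after embryo transfer to genetically distinguishable mothers.
4. Test the maternal and paternal sets separately with Fisher's exact test and false discovery rate control. Use autosomal genes with adequate allelic coverage as the background.

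List the held genes separately as unresolved between interface expression and imprinting. If the immune signal depends on them, it cannot yet support parental conflict.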